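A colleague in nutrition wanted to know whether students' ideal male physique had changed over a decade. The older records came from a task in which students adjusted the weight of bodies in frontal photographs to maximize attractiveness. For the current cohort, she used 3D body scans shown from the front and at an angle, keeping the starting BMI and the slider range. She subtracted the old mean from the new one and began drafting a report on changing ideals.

A preferred weight reflects the way a person is depicted as well as the observer's taste. For young men's faces, moving from frontal photographs to front and half-profile 3D views can add about one and a half BMI units, whereas changing between similar raters adds or removes very little. Her cohort and her format changed together, so the subtraction cannot establish a change in ideals.

She should have current students adjust both the old photographs and the new scans in randomized blocks. The mean of each student's scan-minus-photograph difference estimates the format offset. The historical question is then answered by comparing old photograph settings with new photograph settings. She should also test each format separately against the starting BMI, because a liking for leanness may appear in only one.

Subtracting the facial offset would not rescue the draft. It rests on a small range of young white male faces, its cause is unsettled, and bodies need their own estimate. Nor should she assume that the scans better capture real-life preferences.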